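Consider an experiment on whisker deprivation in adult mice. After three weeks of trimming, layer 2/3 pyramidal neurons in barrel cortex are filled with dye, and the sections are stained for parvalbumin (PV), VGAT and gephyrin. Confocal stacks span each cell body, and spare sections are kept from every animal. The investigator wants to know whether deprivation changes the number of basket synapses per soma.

Define each synapse by its presynaptic markers and GABA-A receptors, and score gephyrin separately. Roughly a fifth to a third of inhibitory synapses on these somata lack detectable gephyrin. Requiring it undercounts, favours large boutons and lets a change in scaffold content pass for a change in number.

Stain the spare sections to show the fill, PV, VGAT, the α1 receptor subunit and gephyrin. With gephyrin hidden, mark every PV-positive, VGAT-positive bouton touching the soma, trying several size cutoffs. Since some boutons serve neighbouring cells, accept only those with α1 between bouton and soma. Set distance limits against shifted-channel controls, because this confocal rule needs validation. Then inspect every plane of each contact for gephyrin.

Report appositions, receptor-confirmed synapses and the gephyrin-positive fraction by cell and animal, without a fixed correction. Expect around 100 appositions per soma.

The evidence is limited and laboratories disagree, so check your own tissue. Confirm strong gephyrin on nearby dendrites at the same depth, and examine some negative contacts by array tomography or serial electron microscopy.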